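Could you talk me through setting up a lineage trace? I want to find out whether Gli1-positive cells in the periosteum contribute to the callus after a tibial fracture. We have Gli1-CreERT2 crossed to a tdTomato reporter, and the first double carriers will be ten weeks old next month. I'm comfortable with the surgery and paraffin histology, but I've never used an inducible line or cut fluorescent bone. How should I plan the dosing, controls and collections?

I'd label before injury, let the tamoxifen clear, and use frozen sections, because paraffin processing largely destroys tdTomato fluorescence.

1. At ten weeks, give tamoxifen at 75 mg/kg intraperitoneally for five days, using 20 mg/ml in corn oil. Wait at least two weeks before fracture, since residual drug labels cells that activate Gli1 after injury.
2. Include fractured, oil-treated double carriers to measure leak, housed separately to avoid tamoxifen transfer. Add a Cre-negative mouse for autofluorescence, and keep contralateral tibias.
3. Collect uninjured mice on surgery day to establish starting labeling, then fractures at days 7, 14 and 28, allowing about five mice each.
4. Fix in cold 4% paraformaldehyde for 24 hours, remove any pin, and decalcify in 14% EDTA, pH 7.4, at 4°C for two to three weeks in darkness. Avoid acid decalcifiers.
5. Sink in 30% sucrose, embed in OCT and cut at 10 to 15 µm, using cryotape if sections tear. Anti-RFP staining on paraffin is your fallback.
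6. Stain for Sox9 and Osterix, and count the tomato-positive fraction of each population per mouse.

Gli1 also labels cells beneath the growth plate, so fracture at midshaft and check baseline marrow labeling before claiming a periosteal origin. Pilot the dosing and sectioning on two mice first.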